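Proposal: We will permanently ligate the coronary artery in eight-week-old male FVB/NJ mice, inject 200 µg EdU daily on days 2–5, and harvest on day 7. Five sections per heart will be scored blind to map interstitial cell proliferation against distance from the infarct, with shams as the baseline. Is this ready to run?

Review: A single early observation period always makes me ask whether the responders will have started, since anything slower gets recorded as absent. Latex films tested just after wetting seem to lack one class of bound water, probably because it hasn't yet soaked in.

That error requires a target that lags behind the schedule. Cardiomyocytes would qualify. In these mice their labeling peaks around days 12–15, at only about 0.5% of border zone and 2% of infarct zone nuclei, and first-week dosing catches a tenth as much or less. But you are mapping interstitial cells, whose proliferation is strongest in the first week. Your injections fall where they should, so proceed with days 2–5 as written.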